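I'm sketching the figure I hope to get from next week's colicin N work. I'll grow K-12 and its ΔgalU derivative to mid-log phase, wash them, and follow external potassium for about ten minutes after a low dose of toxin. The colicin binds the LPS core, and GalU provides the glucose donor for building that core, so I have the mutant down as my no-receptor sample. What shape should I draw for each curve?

I should draw two rising curves, nearly on top of each other. ΔgalU responds almost like wild type in this assay, so I was wrong to equate losing the donor supply with losing the transferase. It might keep enough glucose-bearing LPS, though that is only one possible explanation.

For a flat curve I need ΔwaaF or ΔwaaG. Neither gives toxin-induced efflux at 100 molecules per cell over seven minutes at 37°C. I prefer ΔwaaF because it is also resistant by growth, while ΔwaaG and ΔgalU are both partly sensitive. I can't pick just any transferase, since ΔwaaQ still responds partly.

My recording is longer than seven minutes, so I'll do a pilot with the parent, ΔgalU, ΔwaaG and ΔwaaF, each with and without toxin, at my dose for the whole ten minutes. If ΔgalU responds and ΔwaaG doesn't, I'll run an LPS gel before saying anything about glucose being dispensable.

I'll request both transferase strains today. ΔwaaF gets the no-receptor label once its treated and untreated curves match in a run where the parent responds.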